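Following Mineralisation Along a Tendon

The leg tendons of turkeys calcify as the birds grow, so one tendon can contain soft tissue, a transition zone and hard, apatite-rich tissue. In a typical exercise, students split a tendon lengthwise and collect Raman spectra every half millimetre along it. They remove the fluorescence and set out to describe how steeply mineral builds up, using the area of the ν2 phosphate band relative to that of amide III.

A quick integration would report mineral where there is little or none. The organic matrix has its own feature near 393 cm⁻¹, which forms a shoulder on ν2 from roughly 380 to 410 cm⁻¹ and matters most at the soft end. Starting the baseline on that shoulder creates the opposite error by cutting away phosphate signal. The remedy is to give the shoulder its own curve and leave that curve out of the total.

1. Take the region from 375 to 500 cm⁻¹. Remove any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹, clear of both the shoulder and another organic band at 520–545 cm⁻¹.
2. Model the average spectrum with five non-negative Gaussians. Keep the organic centre within 388–397 cm⁻¹. Start the phosphate centres at 420, 430, 450 and 460 cm⁻¹, with widths capped so they cannot take over the shoulder. Adjust these settings to your data.
3. Fit every position, keeping centres and widths close to those of the average.
4. Calculate each area as 1.0645 × height × full width at half maximum. Add the four phosphate areas alone, without interpreting them separately, and divide by amide III.

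Confirm that no pattern remains in the residuals at 380–410 cm⁻¹, that different starting values give the same total, and that the organic area follows amide III. Where possible, prepare two controls. Tissue deproteinised with sodium hypochlorite should need no organic Gaussian. Tissue demineralised with EDTA reveals the shoulder's shape and, scaled to your amide III band, estimates the organic signal still hidden under the phosphate. Record the ν1 phosphate width too, since relative ν2 area grows as crystallinity declines.

If the fits are unstable, integrate 410–460 cm⁻¹ above the same baseline and state that some matrix is still counted. The procedure rests on limited work in bone, without independent calibration, so the controls are especially worthwhile in tendon.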